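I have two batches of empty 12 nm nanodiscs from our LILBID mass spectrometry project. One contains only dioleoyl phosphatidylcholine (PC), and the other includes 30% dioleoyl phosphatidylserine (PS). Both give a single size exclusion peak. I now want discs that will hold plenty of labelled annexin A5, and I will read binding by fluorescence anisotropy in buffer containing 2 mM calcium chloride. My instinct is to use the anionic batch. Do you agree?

Use the PS discs, with the PC discs as your negative control. Headgroup reasoning misleads when you count lipids left on a scaffold after laser disruption, where dioleoyl PC and PS are retained about equally. Your readout comes from intact discs in solution, and annexin A5 binds their exposed PS headgroups through calcium, so the usual expectation applies. Titrate each batch into a fixed concentration of annexin, hold calcium constant, and plot anisotropy against disc concentration. Finish by adding excess EGTA to confirm that binding reverses.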